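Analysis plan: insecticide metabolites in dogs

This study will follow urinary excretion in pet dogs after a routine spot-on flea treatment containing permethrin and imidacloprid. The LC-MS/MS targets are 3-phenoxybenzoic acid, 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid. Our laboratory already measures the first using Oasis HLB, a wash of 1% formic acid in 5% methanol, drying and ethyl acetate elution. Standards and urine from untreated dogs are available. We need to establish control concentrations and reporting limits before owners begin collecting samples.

We will select the sorbent before setting any concentrations, because success with the existing analyte does not predict recovery of the others. For planning, we assume that HLB will return only about a tenth of the hydroxylated acid. Bond Elut Plexa may return almost all of it while losing most of the polar neutral 5-hydroxy-imidacloprid, which suits HLB. These expectations have limited support and must be verified in dog urine.

1. **Compare sorbents.** Pooled urine will be processed on both HLB and Plexa. Each set will contain blanks, three aliquots spiked with all targets before extraction, and three spiked equally afterwards.

2. **Calculate recovery.** We will use 100 × pre-extraction spike area / post-extraction spike area. Labeled analogs will replace any targets already present in the pool. Results well over 100% will prompt a search for interference.

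3. **Find missing analyte.** We will analyze the load effluent, the wash and a second elution with methanol or ammoniated methanol. Material in the effluent or wash was poorly retained. Material in the second elution was left behind by ethyl acetate.

4. **Correct large losses.** We will change sorbent or evaluate another eluent, as HLB may work with a methanolic or basic one. Larger spikes would not improve detection in treated dogs. If a compromise is unavoidable, the target needing the greatest sensitivity takes priority, and poorly recovered targets receive their own labeled standards.

5. **Adjust the wash.** Methanol will rise by five percentage points at a time. We will keep the strongest wash at which no target declines.

6. **Set levels.** We will check low-concentration precision and measure the matrix factor, defined as post-extraction spike area / solvent standard area, in dilute and concentrated urines. Heavy concentration of an extract can suppress nine-tenths or more of the signal despite complete recovery. Control levels will therefore be based on fractional recovery multiplied by matrix factor, and reporting limits will be confirmed in spiked urine.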